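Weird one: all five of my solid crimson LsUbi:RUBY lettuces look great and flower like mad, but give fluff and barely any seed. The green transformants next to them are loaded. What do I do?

Most likely heavy RUBY expression is making them largely male sterile, even if the pollen looks yellow. Tyrosine drain is a possible but unproven cause. The fertile green neighbors argue against growing conditions or tissue culture generally.

Start wiping wild-type pollen onto the reds' stigmas now, as the heads open. Tag those heads, harvest about two weeks later, and let the others self. Expect only tens of seeds per line, with half the crossed progeny red for a single insertion. Keep them flowering and sow every plump seed, though crimson offspring may have the same trouble and need maintaining as hemizygotes.

To confirm, compare red and green pollen under a microscope and try the reverse cross, rinsing off the recipient's pollen first. Seed only on the reds means the problem is male.

If you need plenty of seed, start new transformations now, keeping pink or patchy lines, or use a weaker promoter (Arabidopsis ubiquitin 10 with the pea RBCS terminator) or a leaf-preferential one.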